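What else could move this number? In older brains, low spinal fluid protein can accompany high water diffusivity in white matter. Enlarged ventricles possibly create the link, diluting the protein while their fluid contaminates the scan.

Another MRI measure estimates water movement along the spaces around vessels. Nerve fibres running in the same direction add to it, so a brain with more crossing fibres scores higher without better flow. Both comparisons can end up reflecting incidental anatomy.

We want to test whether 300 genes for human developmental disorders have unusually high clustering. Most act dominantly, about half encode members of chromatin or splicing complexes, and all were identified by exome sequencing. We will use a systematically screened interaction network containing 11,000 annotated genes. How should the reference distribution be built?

Again the groups differ in a trait that feeds the score, so whichever has more of it will seem special.

| Role | Imaging | Network |
|---|---|---|
| Score | Diffusion measure | Clustering |
| Claim | Damage or flow | Disease involvement |
| Extra contributor | Ventricles or fibres | Dense complexes |

Random controls would probably overstate the disease-specific clustering. Disease genes concentrate in functions with characteristic positions, and systematic screening and degree matching both leave this confounding in place.

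Imagers can adjust for one volume or mask some voxels, but genes hold many overlapping annotations, so match whole sets:

- Select several dozen broad process terms, excluding electronic and interaction-derived annotations.
- Draw 300 non-disease genes.
- Propose random swaps, keeping those that cut the summed squared differences from the disease term counts, until improvement stops.
- Restart for 1,000 sets, check that they aren't nearly identical, and report them alongside unmatched controls.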